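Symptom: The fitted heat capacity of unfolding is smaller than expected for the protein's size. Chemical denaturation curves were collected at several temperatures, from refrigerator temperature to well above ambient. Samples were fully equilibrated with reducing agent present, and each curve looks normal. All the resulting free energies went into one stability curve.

Check whether apparent ΔG levels out at the cold end, which reduces curvature and hence ΔCp. Wild-type E. coli RNase H does this below 15°C despite reductant. How widely it occurs is unknown, so test your exact construct even if a cysteine-free version behaves well.

With at least five temperatures in hand, refit without the coldest and extrapolate back. Remove and report cold values that deviate systematically beyond measurement and prediction error, keeping any that agree. If a plateau is responsible, raising the cutoff will lift ΔCp until it steadies.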